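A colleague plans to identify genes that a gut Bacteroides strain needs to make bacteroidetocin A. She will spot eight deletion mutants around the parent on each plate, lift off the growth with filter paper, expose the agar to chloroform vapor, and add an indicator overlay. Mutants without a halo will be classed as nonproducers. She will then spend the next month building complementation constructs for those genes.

The layout should change before any constructs are ordered. In this assay, bacteroidetocin A producers often give streaks and patches, sometimes far from where they grew. Activity from the parent could clear the lawn over an inactive mutant and hide a required gene. A mutant that still produces could lack a round halo and send her after an irrelevant one. Moving the spots apart is not a dependable answer, since the reach of the patches is unknown.

The parent is a known producer and belongs on its own plate. Because many mutants may still produce, she should test each of them alone too, in duplicate. Each batch needs a producer-free plate that is blotted, chloroformed, and overlaid identically. Gaps on that plate mean fixing the technique and repeating the batch.

With a clean control, she should inspect each entire lawn and count recurring clearing of any shape as retained activity, without treating smaller streaks as partial defects. She should build constructs for the mutants that leave both lawns intact while the parent inhibits in the same run.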